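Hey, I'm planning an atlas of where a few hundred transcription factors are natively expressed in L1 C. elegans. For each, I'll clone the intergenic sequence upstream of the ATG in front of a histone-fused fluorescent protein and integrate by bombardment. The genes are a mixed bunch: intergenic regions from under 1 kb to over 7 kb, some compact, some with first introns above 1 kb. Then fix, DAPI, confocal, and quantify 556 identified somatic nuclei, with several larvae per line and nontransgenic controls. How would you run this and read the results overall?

Upstream fusions earned their reputation largely on compact worm genes, whose regulatory sequence sits just before the ATG. The method assumes that this fragment holds everything that matters. Transcription factors often break that assumption, because their patterns are assembled from scattered enhancers and repressive elements.

Your set shows the warning signs. First introns above 1 kb often carry enhancers or alternative promoters, and your constructs omit them. Very long intergenic regions suggest complex regulation that may extend beyond the clone, while a very short one may belong to a downstream operon gene with no promoter of its own. A few affected genes would be tolerable, but I would expect a substantial minority here, with both missing and ectopic cells. Replicate larvae would reproduce those errors faithfully, and nontransgenic controls only measure background.

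Histone fusions are also stable and lack the native 3' UTR control, so an L1 nucleus may glow because its embryonic ancestor expressed the gene. That matters for transiently expressed factors. Insertion site effects worry me less, since bombardment gives low copy numbers and a second independent line should expose them.

As planned, you would get an atlas of upstream fragment activity that misrepresents native expression for some genes. I would sort the genes by structure before cloning. Keep upstream fusions for compact, non-operon genes, and use endogenous fluorescent knock-ins, or recombineered fosmids, for those with large introns, long intergenic regions or operon membership. Compare a few dozen genes across these classes against knock-ins or single-molecule FISH to measure the disagreement. Then run your imaging as proposed, setting thresholds per nucleus from the controls and checking cell identities in the crowded head ganglia. Label every pattern by reporter type, and treat both positive and negative calls from complex loci as provisional until checked.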